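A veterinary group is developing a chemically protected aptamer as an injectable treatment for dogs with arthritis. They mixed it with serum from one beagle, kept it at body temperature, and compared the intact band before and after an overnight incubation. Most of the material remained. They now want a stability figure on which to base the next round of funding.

Start with what removes the band. If each intact molecule has a constant chance of being cut per minute, the surviving fraction is exp(−kt). Approximate k as a × s, where a is the serum's nuclease activity and s is the molecule's susceptibility. A strong overnight band could mean that either term is small.

Now incubate a reference in the same serum. Since half-life equals 0.693/k, candidate half-life divided by reference half-life equals s(reference)/s(candidate), and a drops out. Nuclease mixtures also differ, so this ratio needs checking across animals.

The procedure follows. Collect at least three separate dog sera without heat inactivation. Incubate the candidate and a clinically validated aptamer of similar chemistry and PEG status under identical conditions. Take a prequenched zero and samples from five minutes through 24 hours, then fit each curve. Proceed if the ratio is at least one in the fastest serum and the other sera allow enough time for treatment.

Limited human evidence shows differences exceeding tenfold, but your panel must reveal the spread in dogs. Circulation time requires measurement in animals.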